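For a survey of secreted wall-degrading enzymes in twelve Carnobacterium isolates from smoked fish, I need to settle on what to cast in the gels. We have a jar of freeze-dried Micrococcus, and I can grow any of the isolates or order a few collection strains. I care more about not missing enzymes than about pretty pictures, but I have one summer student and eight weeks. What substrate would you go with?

I would cast Carnobacterium cells as the main substrate and run Micrococcus as a second gel. Carnobacteria have directly cross-linked meso-diaminopimelate peptidoglycan, unlike Micrococcus, so the jar alone could miss peptidases and enzymes that recognise particular wall polymers.

- In weeks one and two, grow a litre or two of one well-behaved isolate to mid-exponential phase. Wash, autoclave, boil in 4% SDS and wash thoroughly. Strip half with TCA and rewash, since removing wall polymers helps some enzymes and stops others. Freeze in aliquots and cast separately at about 0.2% dry weight.
- In weeks three to five, screen all twelve on all three substrates. Use exponential and early stationary supernatants, concentrated 10 to 20 times, with concentrated medium and mutanolysin as controls. Wash the gels in water, then renature for up to 72 hours at 25°C in buffer with 1% Triton X-100, trying pH 6 and 7.5.
- Use the remaining weeks for repeats and for testing weak or negative isolates on their own cells.

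If your isolates span several species, add a substrate from the second commonest. I would only order collection strains if you have a particular target, such as Listeria, for which L. innocua is a convenient stand-in.

Include an SDS extract of each cell pellet, because many exported hydrolases stay bound to the wall. Also spot native concentrates on agar containing the substrate, which can catch enzymes that fail to refold after SDS.

Weak enzymes can leave even their own strain's walls uncleared, so report blanks as "not detected". A less cross-linked mutant might reveal them, but building one is too uncertain for eight weeks.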